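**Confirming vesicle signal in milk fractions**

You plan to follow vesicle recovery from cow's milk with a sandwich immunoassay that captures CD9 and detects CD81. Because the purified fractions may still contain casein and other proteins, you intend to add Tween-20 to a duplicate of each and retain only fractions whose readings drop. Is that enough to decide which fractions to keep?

Test the disruption treatment on your own milk vesicles before discarding any fraction. From one preparation, set up an untreated sample, samples with 1%, 5% and 15% Tween-20, and samples sonicated cold for 5 and 20 minutes. Measure equal inputs in replicate, with each sample's detergent level reproduced in its blanks and calibrators.

The check is needed because Tween-20 can boost a two-marker reading, making real vesicle signal look like contamination. Prolonged sonication can lower it almost to background. These effects come from limited evidence on plasma vesicles in a CD81/CD63 bead assay, so for milk the boost is a risk and sonication is only a candidate.

Subtract the matched blanks, and abandon any treatment that leaves the signal standing or raises it. Where little signal remains, measure CD9 and CD81 individually to rule out antigen loss. If either is lost, or no treatment works, begin by changing the sonication conditions or trying a stronger detergent. Screen your fractions only with a treatment that clears the combined signal and preserves both antigens.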